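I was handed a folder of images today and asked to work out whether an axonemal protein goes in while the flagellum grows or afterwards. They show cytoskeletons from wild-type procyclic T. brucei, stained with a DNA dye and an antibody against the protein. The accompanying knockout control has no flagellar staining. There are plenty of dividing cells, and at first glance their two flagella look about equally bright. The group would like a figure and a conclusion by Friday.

Before I trust equal brightness, I need to know what produces the signal. If it came from an endogenous C-terminal fusion, it would describe only that fusion. Tagging that end can remove a late protein's bias towards the old flagellum while leaving it neatly on the axoneme. Replacement of the 3′ untranslated region and disturbed binding are both possible causes, although the evidence is limited and neither has been tested. I would then want an N-terminal line retaining that region, or a measurement without tags.

These cells are wild type, so I already have the latter. The gene and protein are unaltered, and the knockout control supports the antibody's specificity. I can do the ordinary analysis.

1. I will pick cells with two kinetoplasts, one nucleus and two traceable flagella, covering short through long new flagella.
2. I will identify the posterior flagellum as the new one.
3. I will trace both flagella and record their lengths, measuring intensity only where they do not overlap and the image is unsaturated.
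4. I will subtract nearby background and divide each summed intensity by the length measured. Total intensity would make the new flagellum look deficient simply because it is shorter. Cells in which both flagella barely exceed background are uninformative.
5. I will divide the new flagellum's value by the old one's within each cell.
6. I will plot that ratio against new flagellum length. Values near one throughout growth support incorporation during assembly, whereas values well below one point to later addition.

If the measurements bear out my first impression, I will write: "The native protein stained old and new flagella equally per unit length, supporting its incorporation during axoneme assembly." The existing images are enough for Friday's figure, and I have no reason to request new cell lines.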